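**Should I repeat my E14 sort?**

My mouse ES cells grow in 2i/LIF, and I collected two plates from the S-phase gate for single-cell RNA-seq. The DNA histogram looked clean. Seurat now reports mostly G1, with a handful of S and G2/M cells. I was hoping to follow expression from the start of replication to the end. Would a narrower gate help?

**Best answer:** Those labels do not justify tightening the gate. Seurat defaults to G1 when both scores are negative, which can happen in most S-phase mouse ES cells. Your S and G2/M calls probably represent early and late S.

Keep the cells and order them by recorded DNA content, if available. For finer staging, sequence DNA and RNA from the same E14 cells, calculate 100 × replicated bins / analyzed bins using G1 controls, and select genes tracking that percentage. Borrowed markers transfer poorly. Few lines have been examined, so confirm that Plk1 rises along your ordering.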